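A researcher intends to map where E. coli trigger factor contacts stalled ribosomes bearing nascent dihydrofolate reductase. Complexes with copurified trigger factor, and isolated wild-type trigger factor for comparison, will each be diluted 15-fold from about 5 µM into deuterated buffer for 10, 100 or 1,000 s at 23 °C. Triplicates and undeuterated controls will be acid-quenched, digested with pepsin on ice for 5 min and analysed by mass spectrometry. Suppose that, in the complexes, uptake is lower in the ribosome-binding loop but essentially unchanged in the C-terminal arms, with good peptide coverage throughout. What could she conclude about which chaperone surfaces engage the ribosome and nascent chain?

Your subtraction assumes that isolated trigger factor has its binding surfaces exposed. However, the wild-type protein dimerizes with a low-micromolar dissociation constant, burying parts of the arms and ribosome-binding domain, whereas it binds ribosomes as a monomer. Arms covered by another subunit in the reference and by nascent chain in the complex could show similar uptake.

Taking a rough dissociation constant of 1–2 µM, about two-thirds of your stock is dimeric, falling to 20–30% once it re-equilibrates at 0.33 µM. That residual dimer would not hide strong, persistent protection, but it could mask the modest protection expected from a mobile nascent chain. Such contacts often involve side chains and may barely slow backbone exchange anyway.

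Dilution also affects the complexes. Any trigger factor that dissociates exchanges as free protein, shrinking the difference further, especially at 100 and 1,000 s. The protected loop argues against wholesale dissociation, but a weaker footprint on the arms could still fade.

You can reasonably conclude that the loop engages the ribosome, consistent with docking at uL23, since protection in the reference would only understate that difference. You cannot conclude that the arms don't engage the nascent chain, and its binding surface remains unassigned. Add a verified monomeric trigger factor variant as a reference, or wild type pre-equilibrated well below its dissociation constant, and compare both states with it, especially at 10 s. Arm protection in both would reveal a shared surface that your subtraction cancelled. If none appears, test for dynamic contacts by crosslinking.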